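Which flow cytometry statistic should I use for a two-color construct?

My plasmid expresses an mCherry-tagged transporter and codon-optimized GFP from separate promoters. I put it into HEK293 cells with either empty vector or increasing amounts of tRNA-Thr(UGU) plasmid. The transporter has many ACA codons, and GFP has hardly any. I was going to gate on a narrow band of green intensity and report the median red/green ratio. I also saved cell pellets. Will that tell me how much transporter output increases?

It will tell you only how the transporter responds relative to GFP. Expect green to brighten too, because this tRNA is scarce in HEK293 cells and supplying it can increase optimized GFP even with hardly any ACA present. Sharing a plasmid matches the DNA copies, but it does not shield GFP from the tRNA. Your narrow gate has the same weakness, since equally green cells may carry less plasmid at higher doses.

Use the pellets for the main estimate. Blot for each protein, divide each band by its lane's total protein, and divide that value by the corresponding empty vector value. Present the two fold changes side by side.

For cytometry, gate on live single cells without selecting a green window. At fixed instrument settings, compare each color's background-subtracted mean with its own empty vector mean, and check agreement with the blots. Neither approach corrects for delivery, so average separate transfections and assay plasmid uptake if it seems to drift.

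This behavior is established only for this tRNA and line. Measure its size in your hands with a titration using GFP without the transporter.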